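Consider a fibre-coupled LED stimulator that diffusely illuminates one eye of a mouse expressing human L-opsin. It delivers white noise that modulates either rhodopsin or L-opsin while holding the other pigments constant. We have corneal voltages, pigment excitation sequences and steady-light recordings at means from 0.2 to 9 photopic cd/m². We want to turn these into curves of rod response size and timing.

In the linear approximation, voltage v is excitation contrast s convolved with an impulse response h, plus noise. For white s, the average of s(t)v(t + τ) is therefore proportional to h(τ), smoothed if bandwidth is limited. Its sign is meaningful provided s describes the pigment, since an LED may move oppositely.

Isolation fixes the input, but h sums every downstream pathway, so nothing guarantees constant polarity. In dim light, h has the rod shape R. At roughly 2.5 to 10 cd/m², expect h ≈ −kC, where C is the L-opsin response at equal luminance and similar contrast, and k is slightly below one. The cone peak thus becomes a trough near 40 ms, which a minimum search mistakes for the rod trough.

Classification must therefore precede measurement. For traces above noise, compute corr(h, R) and corr(h, −C), without squaring. Where the first is clearly positive and larger, measure rod peaks. Where the second dominates, report the trace outside the rod curves.

The relation h ≈ −kC is empirical, and support differs among laboratories. Test it by plotting your own h against −C.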